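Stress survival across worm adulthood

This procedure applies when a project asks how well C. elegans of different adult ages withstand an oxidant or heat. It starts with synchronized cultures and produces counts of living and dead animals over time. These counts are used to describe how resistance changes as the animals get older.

1. Pilot your dose and staging, because labs disagree on whether resistance initially rises or falls.
2. Above all, include days 1, 3, 5, 8 and 12, timed from the final molt, and measure decline from the observed peak. Juglone resistance can peak near day 3, with day 1 below day 12, so endpoints alone mislead.
3. Give adults 25 µM FUdR, because internal hatching kills reproductive worms. Repeat early juglone and heat tests without it, since it can alter survival.
4. Stagger cohorts onto one fresh batch of 240 µM juglone so that plate differences cannot mimic age effects. Check at least three biological replicates of twenty worms per age hourly.
5. Add 2–4 mM paraquat, checked daily, and 37°C heat, which requires no uptake. These reveal whether a reversal is peculiar to juglone.
6. Repeat unexpected rankings, and assess pumping and dye entry, before naming a cause. Greater juglone uptake is untested, and real defenses may grow: severe peroxide resistance can increase until about day 10, even with impaired feeding.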